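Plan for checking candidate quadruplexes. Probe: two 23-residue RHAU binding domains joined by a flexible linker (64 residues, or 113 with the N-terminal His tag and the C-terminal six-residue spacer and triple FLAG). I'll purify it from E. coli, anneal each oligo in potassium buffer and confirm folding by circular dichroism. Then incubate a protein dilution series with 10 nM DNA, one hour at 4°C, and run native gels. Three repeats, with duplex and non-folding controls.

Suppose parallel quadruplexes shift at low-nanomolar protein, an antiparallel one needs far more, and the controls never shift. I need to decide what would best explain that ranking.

The best explanation is that the RHAU domains recognize an exposed terminal G-tetrad. In parallel quadruplexes, the loops run along the sides, leaving both flat ends open. Each domain can stack on one end while its basic residues contact nearby phosphates, and linking the two allows a tight clamp. In an antiparallel fold, lateral or diagonal loops cross the ends and obstruct docking, so much more protein is needed. Duplex and non-folding controls have no tetrad to bind.

Could the tags produce the ranking, given that the additions make up 49 of 113 residues and triple FLAG is acidic? They would have to distinguish strongly between folds. However, every oligo meets the same construct, and a flexible acidic tail should weaken binding to all these negatively charged DNAs broadly alike. The unshifted controls also argue against general stickiness from the tags. They might move the absolute affinities somewhat, but are very unlikely to create this large gap.

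I'll record the result as quadruplex-specific binding with a strong preference for parallel folds, explained by their accessible end tetrads.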